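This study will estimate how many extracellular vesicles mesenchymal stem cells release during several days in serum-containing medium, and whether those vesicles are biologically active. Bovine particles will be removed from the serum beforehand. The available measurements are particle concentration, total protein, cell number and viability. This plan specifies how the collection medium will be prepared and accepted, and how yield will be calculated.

**Acceptance.** The deciding criterion will be proliferation relative to untreated serum, at matched concentration over the full collection period. Particle removal and viability are insufficient, because both can look excellent after 100 kDa ultrafiltration. That treatment discards most serum protein, including growth factors, and can slow division at either 5% or 10% serum.

**Preparation.** Four volumes of serum will receive one volume of sterile 50% w/v polyethylene glycol (PEG) 6000. After a night at 4°C and 30 minutes at 1,500 × g, the supernatant will be sterile-filtered and used at 5%, equivalent to 4% original serum. We expect clearance close to that of ultrafiltration, with about half the protein preserved. Support for this procedure is narrow, so our own growth curves must confirm it.

**Calculations.** For every lot, we will divide percent particles removed by percent protein lost, correcting for dilution. Yield will be the conditioned-medium count minus that of identically processed cell-free medium. Their ratio will indicate purity.

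**Controls.** Activity assays will include the cell-free preparation and PEG alone.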